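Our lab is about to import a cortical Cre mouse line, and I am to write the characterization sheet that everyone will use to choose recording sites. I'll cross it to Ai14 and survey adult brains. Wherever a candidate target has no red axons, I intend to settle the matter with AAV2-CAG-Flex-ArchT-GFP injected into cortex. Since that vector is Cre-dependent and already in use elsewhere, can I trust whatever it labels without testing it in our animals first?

No. The virus could label cells outside your intended population, and their axons would send your colleagues to the wrong recording sites. Tracing is still the right precaution, as a reporter can show one pathway densely and miss another, although whether that happens in your line is unknown.

Build the test into your first surgeries.

1. Slowly deliver 200 nL to one hemisphere of Cre;Ai14 adults, leaving the pipette in place for five minutes. Treat a Cre-negative littermate identically.
2. Vary the source area between mice, include large injections with strong expression, and record their spread.
3. Perfuse three to four weeks later and collect serial images.
4. Confirm that green cell bodies are also red and that the littermate has no GFP labeling. If either test fails, first try a lower dose and check again.
5. Inspect each candidate target itself, along with the tract leading to it.

Once both controls pass, put the virally labeled targets on the sheet. List the remainder as "not detected," stating where and how much you injected.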